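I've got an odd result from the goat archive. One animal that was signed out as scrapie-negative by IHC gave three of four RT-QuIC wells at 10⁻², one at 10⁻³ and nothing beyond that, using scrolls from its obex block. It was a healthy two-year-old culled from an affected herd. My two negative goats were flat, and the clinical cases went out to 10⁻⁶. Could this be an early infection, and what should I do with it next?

Yes, it could be. RT-QuIC can detect seeding before IHC turns positive, and a signal that fades on dilution fits a low titre. However, trace carryover from a clinical block looks identical, and uninfected paraffin-embedded brain can react sporadically at 10⁻² and 10⁻³. Two negative goats cannot exclude that, so call it suspect for now.

Check the cutting order, then trim the block face with a new blade and recut with another on a decontaminated microtome, cutting blank paraffin first. Random reactions tend to fade on repetition, but carryover can recur until you recut cleanly. Run eight wells each at 10⁻², 10⁻³ and 10⁻⁴, blinded, alongside identically processed goats from unexposed herds, ideally dozens. Background varies between laboratories, so make calls at the one dilution that best separates your known positives and negatives.

Signal confined to 10⁻² or 10⁻³ needs independent confirmation. The best is IHC, with RT-QuIC alongside, on retropharyngeal node, tonsil or ileum, where classical scrapie usually appears first. Repeat the obex IHC and genotype PRNP too, since some genotypes have little lymphoid involvement. If the signal repeats, contact your scrapie reference laboratory about confirmation and reporting.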